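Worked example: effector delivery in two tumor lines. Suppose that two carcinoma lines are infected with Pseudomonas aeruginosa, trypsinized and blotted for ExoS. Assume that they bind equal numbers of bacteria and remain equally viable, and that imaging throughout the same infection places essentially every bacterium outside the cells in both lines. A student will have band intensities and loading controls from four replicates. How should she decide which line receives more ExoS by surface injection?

She should compare the bands in the usual way. Such a comparison becomes ambiguous when cells internalize bacteria, because trypsin would spare the ExoS those bacteria contain or release. The rat lines MTC and MTLn3, for example, differ several-fold in both uptake and protected ExoS despite similar binding, and how much of their band comes from internal bacteria remains unsettled.

In this example, however, the bacteria stay outside both lines for the whole infection. There is no internal population to supply effector, and binding and viability are equal. The protected band can therefore be read as ExoS injected from the surface, with no further localization experiment.

She first confirms that digestion of exposed protein is complete and that the exposures are within the linear range. She then subtracts background, divides each ExoS signal by its loading control, and calculates the ratio between lines for each replicate. Finally, she summarizes the four ratios as a geometric mean with a confidence interval. If one line reliably gives the stronger band, she reports that it receives more ExoS by surface injection.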